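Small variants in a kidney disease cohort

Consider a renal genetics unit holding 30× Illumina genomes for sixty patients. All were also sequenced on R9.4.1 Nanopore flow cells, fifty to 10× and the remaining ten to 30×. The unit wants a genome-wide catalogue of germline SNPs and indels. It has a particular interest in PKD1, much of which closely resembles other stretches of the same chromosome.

The two groups need different treatment. For the fifty patients with shallow Nanopore data, call variants from Illumina only. A caller given both platforms does not reliably set poor evidence aside, even after training at those coverages. A few noisy reads disagreeing over a repeat's length can overturn a correct call, and total error may rise about threefold, with the greatest damage to indels. Nor can a benefit in PKD1 be assumed at this depth.

For the ten with deep Nanopore data, joint calling should slightly improve SNPs overall and may roughly halve error in segmental duplications, where short reads map ambiguously. Indels elsewhere are still best called from Illumina. A catalogue assembled from different callsets needs its own validation.

These thresholds are approximate, and not all laboratories find the same effects. Check them with a reference genome of known genotype, withheld from training and subsampled to each design. Obtain single-platform and joint F1 scores by variant class and region. Accept joint calls where their error, 1 − F1, is smaller than that of the better platform alone.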